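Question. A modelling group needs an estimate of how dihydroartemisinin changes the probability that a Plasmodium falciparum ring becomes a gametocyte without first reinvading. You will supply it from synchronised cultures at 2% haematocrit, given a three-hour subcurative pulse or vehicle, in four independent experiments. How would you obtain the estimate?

Model answer. The parameter describes a transition with several stages, so the stage counted matters. Intermediates can accumulate without yielding more product. In Hydra, gadolinium multiplies the cups with which cells engulf fluid, yet filled vesicles show no detectable increase.

The tempting intermediate here is the early gametocyte protein Pfs16. Sparse evidence shows that its positive fraction can rise in the pulsed cycle without detectably more gametocytes developing. A model built on it could exaggerate the drug's effect.

I would therefore count recognisable gametocytes. After washout on day 0, I would add N-acetylglucosamine, measure each arm's day-1 parasitaemia before rupture, and score D-shaped or elongated forms on day-4 Giemsa smears. I would supply the treated-to-control ratio of 100 × day-4 gametocytaemia / day-1 parasitaemia, withholding any increase supported by Pfs16 alone.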